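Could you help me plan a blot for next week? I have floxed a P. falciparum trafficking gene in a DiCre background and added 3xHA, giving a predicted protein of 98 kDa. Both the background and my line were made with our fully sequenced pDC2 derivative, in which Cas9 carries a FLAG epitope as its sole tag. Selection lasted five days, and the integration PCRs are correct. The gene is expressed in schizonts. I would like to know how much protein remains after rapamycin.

The standard comparison of parent, DMSO-treated and rapamycin-treated parasites will answer this.

Your protein's size made me check one thing. Many pDC2 plasmids encode 3xHA-Cas9, which can persist after selection and appear on anti-HA blots at about 168 kDa, sometimes with a presumed fragment at about 95 kDa. That fragment could pass for leftover target, and the parent would not expose it. Your Cas9 carries only FLAG, however, so anti-HA will detect neither it nor its fragments. You have no need for an extra Cas9-expressing control.

1. Synchronise the edited line and split a ring-stage culture in two. Give one half your usual rapamycin treatment and the other the same volume of DMSO. Grow the untagged DiCre parent alongside.
2. Take genomic DNA from both halves and confirm excision by PCR. Look for the unexcised locus too, since parasites that escape excision will keep making protein.
3. Harvest all three cultures as schizonts. Check smears, because a developmental delay can lower the signal of a stage-specific protein.
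4. Release the parasites with saponin, wash them with protease inhibitors present, and load equal parasite numbers.
5. Transfer, then probe with anti-HA and a loading control such as anti-aldolase. Image the whole membrane without saturating the bands.
6. Identify your protein as the band near 98 kDa that is present with DMSO, absent from the parent and depleted after excision.
7. Subtract local background and divide each HA signal by its loading control. The percentage remaining is 100 × normalised rapamycin signal ÷ normalised DMSO signal. Repeat with independently treated cultures.

If some of that band survives, read it as residual target. Incomplete excision and protein made before excision are the usual explanations. Your PCR, together with a sample from the next cycle if the parasites get that far, will help you distinguish them.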